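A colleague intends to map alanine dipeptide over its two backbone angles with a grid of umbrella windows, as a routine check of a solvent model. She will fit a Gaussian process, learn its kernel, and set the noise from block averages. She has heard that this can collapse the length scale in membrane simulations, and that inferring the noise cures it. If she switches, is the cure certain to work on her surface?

It is not certain, but it is the right default. The collapse, which raises profile error about sixfold, and its cure are established for nonaarginine at a bilayer in one dimension, with a squared exponential kernel, diagonal noise and leave-one-out scoring. For two-dimensional alanine dipeptide, what is known is that the procedure below gives error bars that respond to the amount of data. That does not show that fixed noise would fail there. Block averaging is no guarantee of safety either, since the likely culprit is model mismatch, which sampling variances omit.

She should begin with k = w² exp[−(x−x′)²/(2ℓ²)], adapted to two periodic angles, and construct the covariance K of values and derivatives. The data covariance is then C = K + blockdiag(σf²I, σd²I), plus 10⁻⁸ diagonal jitter. The essential change is that the histogram noise σf and force noise σd are both unknowns. Broad normal priors on the logs of ℓ, w, σf and σd are a sensible first try, scaled to her grid, energies and forces and permitting noise far above sampling error.

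Window offsets are integrated out through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, with H assigning histogram values to windows and holding zeros for forces. For observations y, the log target is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors. She should run four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws, accepting them only with R̂ under 1.01, effective sample sizes over 200 and no persistent divergences.

Her surface is the average over draws, and its covariance is the average conditional covariance plus the covariance of the conditional means. She should examine ℓ for multiple modes or values far beneath the grid spacing, and verify that withholding data increases the uncertainty. Even then, the error bars tend to be too small.

Finally, she should repeat the fit with only the noise changed to her block estimates, comparing length scales and agreement with a well-sampled weighted histogram surface. My recommendation is to adopt inferred noise, and to retain her original plan only if the two fits agree without collapsing.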